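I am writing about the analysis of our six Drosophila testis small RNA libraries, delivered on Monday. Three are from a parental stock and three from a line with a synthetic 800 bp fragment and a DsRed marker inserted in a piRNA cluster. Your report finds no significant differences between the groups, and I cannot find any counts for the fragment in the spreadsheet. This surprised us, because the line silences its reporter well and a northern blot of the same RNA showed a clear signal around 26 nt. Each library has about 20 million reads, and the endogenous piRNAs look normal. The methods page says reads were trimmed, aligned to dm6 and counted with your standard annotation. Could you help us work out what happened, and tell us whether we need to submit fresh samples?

Most likely our analysis missed your fragment, and you should not need fresh samples. The synthetic sequence is absent from dm6 and our annotation, so its reads would have gone unaligned or uncounted. Unchanged endogenous piRNAs are what we would expect.

Please send the full insert sequence, including DsRed and the genomic flanks, plus the reporter sequence. We will add these to the reference and realign all six libraries from the raw reads, retaining multimappers. We expect 23 to 29 nt reads specific to the insertion line, mostly starting with U, including some antisense to the reporter.

For a quick check, align one trimmed library directly to the fragment. If nothing matches, we will check trimming, length filters and sample identity before remaking libraries, so please keep the remaining RNA.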